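Flood a bacterial cell with repressor, and an engineered T7 promoter still levels off above background. This leak grows with promoter strength and polymerase supply, possibly because polymerase slips in after DNA replication. Models that ignore it overstate repression.

In mouse retina, a standard drug mixture meant to silence rod and cone signals can leave light responses, probably through incompletely blocked receptors. These invite attribution to another pigment, melanopsin. In each system, something labelled "off" is still working.

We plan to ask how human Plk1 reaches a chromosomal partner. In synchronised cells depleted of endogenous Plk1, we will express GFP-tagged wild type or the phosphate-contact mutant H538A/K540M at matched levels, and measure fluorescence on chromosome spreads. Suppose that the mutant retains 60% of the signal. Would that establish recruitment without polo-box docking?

The inference requires an unverified block to be complete, yet any activity escaping it would pass for a second pathway.

| System | Presumed off switch | Remainder | Misreading |
|---|---|---|---|
| Promoter | Repressor | Transcription | Mere background |
| Retina | Drugs | Light response | Another pigment |
| Plk1 | Two substitutions | Possibly docking | Another recruiter |

In the yeast counterpart Cdc5, mutating the phosphate "pincer" (H641A/K643M) leaves roughly 50–70% of ChIP signal at cohesin sites. Alleles that alter the peptide-binding cleft, W517F/V518A/L530A or W517F/H641A/K643M, leave almost none.

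For this human partner, residual docking is only a suspicion, since pincer mutations may suffice. Test an equivalent cleft mutant, including the conserved tryptophan, beside the pincer mutant at matched protein levels. If docking explains the remainder, the signal should approach background. Because cleft changes could disturb folding, confirm by replacing the partner's candidate priming serines and threonines with alanine, checking that it still binds chromosomes.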